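What does an unlabeled cell tell you, dear student?

In developing mouse cortex, people trace neurons projecting to lower brain regions and assign everything unmarked to the class projecting within the forebrain. Small injections miss the earliest-born neurons, so the apparent birth order can reverse.

Likewise, soon after a heart attack, a reporter for fibroblast activation misses most activated cells, probably because it lags behind the protein. The negative fraction then holds many activated cells. Both labels reach fewer cells than their users suppose.

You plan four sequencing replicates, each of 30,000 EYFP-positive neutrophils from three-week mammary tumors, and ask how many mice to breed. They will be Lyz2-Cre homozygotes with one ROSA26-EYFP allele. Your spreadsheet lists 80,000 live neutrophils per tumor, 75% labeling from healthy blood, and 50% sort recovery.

You too are assuming a label's reach where it hasn't been measured, and reach shifts with place and time. Dark tumor neutrophils would be your untraced neurons or unlit fibroblasts, present but discarded, leaving one mouse per replicate insufficient.

Even homozygous Lyz2-Cre can label only about 20% of mammary tumor neutrophils and half the monocytes and macrophages. The reason is unknown, so don't count on waiting longer, as one can with hearts. At 20%, each mouse yields 8,000 cells, meaning four per replicate and sixteen altogether. Other labs' experience is mixed, so check first: gate three-week tumor neutrophils by surface markers and score EYFP against a Cre-negative tumor-bearing control. Run blood and lung alongside, expecting almost all alveolar macrophages to glow, then breed to the tumor figure.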